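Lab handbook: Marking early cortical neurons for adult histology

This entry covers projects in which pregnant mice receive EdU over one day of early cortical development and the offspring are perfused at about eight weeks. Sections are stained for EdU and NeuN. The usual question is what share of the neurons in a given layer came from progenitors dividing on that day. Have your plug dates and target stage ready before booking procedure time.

Adult counts come only from pups that survive birth and nursing, and closely spaced injections can eliminate those pups, depending on embryonic stage.

1. Use ICR dams and bring in transgenes through the sire, because robust mothering matters.
2. Assign each dam one 24-hour window, since tolerance on one day does not predict the next.
3. For E11.5–E12.5, inject 15 mg/kg intraperitoneally four times, six hours apart. Four-hour spacing promises fuller labeling but loses almost all pups at this stage.
4. For E10.5–E11.5, six such injections four hours apart are workable. Breed extra, because roughly 40% of pups will be lost.
5. Record stillbirths and abandonment in pilot litters, because survival with four injections is unquantified and other strains, stages or analogs may differ. If losses are heavy, inject less often. Smaller doses at the same frequency are untested, as handling may contribute.
6. Compare labeled subplate density at birth with a single-injection control to confirm the gain, which should be roughly fivefold.
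7. In adults, divide EdU/NeuN double-positive cells by all NeuN-positive cells in the layer. Sample several rostrocaudal levels, because coverage varies regionally.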